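An organism given its obvious food may still lack something, and so appear less capable than it is.

Ammonia-oxidising archaea given extra ammonium can stop multiplying early unless they also get extra pyruvate. The pyruvate is probably used up removing the peroxide they make. They keep producing nitrite, so the culture looks well supplied.

Likewise, Corynebacterium glutamicum lacking lactate dehydrogenase looks inherently feeble in oxygen-limited, ammonia-dosed fermentors without urea. Adding urea restores its growth, possibly by providing nitrogen or carbon dioxide. In both cases, the medium sets the apparent limit.

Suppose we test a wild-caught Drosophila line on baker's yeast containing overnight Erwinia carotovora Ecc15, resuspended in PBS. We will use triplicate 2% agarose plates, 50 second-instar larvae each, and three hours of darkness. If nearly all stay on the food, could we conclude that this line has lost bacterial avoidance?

Here yeast is the obvious food, like the ammonium, and the plate omits the supplement. Even responsive larvae stay on agarose, so the line would be wrongly labelled defective. Stationary-phase Ecc15 apparently needs fresh nutrients to become repellent, and yeast paste is insufficient. No single missing ingredient is known, so replace the whole base.

1. Pour LB agar, on which responsive larvae leave rapidly.
2. Rest each 100 µL patch on it for 30 minutes before adding larvae.
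3. Include clean yeast and a known responsive line.
4. Count for at least 2.5 hours, and interpret staying only if the responsive line leaves the contaminated food.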